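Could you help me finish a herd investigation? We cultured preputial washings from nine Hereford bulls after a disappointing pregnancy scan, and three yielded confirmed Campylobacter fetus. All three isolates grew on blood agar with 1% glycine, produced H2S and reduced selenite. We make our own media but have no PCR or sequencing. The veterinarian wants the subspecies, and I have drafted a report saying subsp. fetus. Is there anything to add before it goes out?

Results like yours can come from two organisms. Subsp. *fetus* gives them, but so can subsp. *venerealis* biovar intermedius, which is positive for H2S and selenite and can tolerate up to 1.1% glycine. Your draft could therefore miss notifiable bovine genital campylobacteriosis. You need growth above 1.1% before writing *fetus*.

1. Send an interim report reading "*C. fetus*, subspecies undetermined; *venerealis* not excluded."
2. Pour plates at 0, 1.0, 1.1, 1.2, 1.3 and 1.5% glycine (w/v). Count the blood in the final volume, since the deciding plates differ by only 1 g/L.
3. Adjust each isolate to McFarland 1, inoculate duplicates, and incubate microaerobically at 36–37°C for about three days.
4. Run genetically typed *fetus*, classical *venerealis* and intermedius alongside. Accept the batch only if all three grow without glycine and *fetus* alone grows above 1.1%.
5. Write down the highest concentration at which each bull's isolate clearly grows.
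6. Read that with selenite reduction and H2S production, making sure the latter was tested in cysteine medium. If both are positive, growth above 1.1% means presumptive *fetus*, and no growth above it means presumptive intermedius. Classical *venerealis* also fails above 1.1% but is negative in both reactions.
7. Repeat or refer faint growth, disagreeing duplicates or any other pattern. Growth at 42.5°C is too inconsistent to break a tie.

List the concentrations in your final report. Send away any presumptive *venerealis* for genetic confirmation, and send all three isolates if breeding certification depends on them. The cutoff rests on limited evidence, and this particular series is unvalidated, so your controls are what show whether it works on your agar.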